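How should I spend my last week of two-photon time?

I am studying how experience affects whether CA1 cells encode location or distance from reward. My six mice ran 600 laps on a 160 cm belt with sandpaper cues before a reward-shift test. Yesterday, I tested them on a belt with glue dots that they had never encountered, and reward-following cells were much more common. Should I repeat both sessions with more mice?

First bring these mice to 600 laps on the glue-dot belt with a fixed reward, and test them there again. More animals on your current schedule would leave newness entangled with belt order. Goal referencing can dominate the second place where a mouse performs a task, even after that place is equally well practiced.

Image about 100 laps, shift the reward 80 cm, and image another 100. For cells with dependable fields in both halves, convert the peak change Δ to d = min(|Δ|, 160 − |Δ|). Choose w where shifts in an unchanged-reward session reach chance. Spatial cells have d ≤ w, goal cells have d ≥ 80 − w, and the remainder are intermediate. Show all three per mouse.

Movement back toward the sandpaper values argues for novelty. A sustained excess argues for history, although you need single-belt controls to assess repeated shifts and reversed-order mice to assess the cues. Do not merge both belts under "familiar."

The outcome is open on your setup. Persistence is not well established, and labs see different things for unidentified reasons, including only a slight rise in goal cells in virtual corridors.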